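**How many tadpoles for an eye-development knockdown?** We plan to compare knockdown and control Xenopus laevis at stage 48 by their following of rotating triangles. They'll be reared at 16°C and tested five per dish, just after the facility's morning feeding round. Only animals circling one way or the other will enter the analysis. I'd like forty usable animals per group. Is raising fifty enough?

**Best answer.** Your sample size depends on a condition for being measured that is separate from the trait you care about. Under such a condition, real positives drop out of sight. In electron microscopy, for instance, motor proteins can coat a microtubule thoroughly yet give little diffraction, because that signal also requires them to sit in rigid order.

Your animals must be swimming before their vision can register, and recently fed tadpoles often aren't. Your usable number is the number tested multiplied by the fraction scorable. If that fraction were a half, fifty would give you twenty-five. Keeping the still ones as failures would restore the number but understate vision. Your timing probably costs you animals, although nobody can say how many.

Fix the schedule before the sample size. Ask the facility to finish both groups' last meal 24 hours ahead, move them into clean medium, and label the tanks so that the morning round skips them. Keep food out of the dishes, whatever avoidance-training protocols say, and feed as soon as you finish. Pilot this in both groups, checking health and measuring the scorable fraction. Then divide forty by the lower fraction and add a margin for rearing losses.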